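A xylem bacterium that forms thick biofilm in rich medium can form very little in sap on bare labware. In static, day-long assays in tomato sap, *Ralstonia pseudosolanacearum* forms poor biofilm on PVC and only microcolonies on glass. Simply swapping sap into an uncoated assay therefore risks a false negative.

It is tempting to blame nutrition alone, but the surface is a limit too. In the same sap, coating glass with a carboxymethyl cellulose (CMC)–dopamine conjugate raises stained coverage about sixfold. Coating also helps on PDMS silicone and in rich medium. It may work by mimicking the vessel wall's cellulose, or simply by making the surface more wettable. Whether poorer growth in sap also contributes is unknown.

First compare your strain in filtered sap and rich medium on bare wells, measuring growth too. If biofilm in sap is poor, compare coated and bare glass. Include cell-free blanks for each condition, since any stain held by the coating would inflate the gain.

This procedure works, and takes about a week to prepare:

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes, then add 0.7 equivalents of dopamine hydrochloride. Stir for one day in darkness at room temperature.
2. Dialyze against 1% NaCl for two days and water for three. Freeze-dry and store at −20°C. Check bound dopamine at 280 nm.
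3. Dissolve the conjugate in water at 20 mg/mL, which gives the sixfold gain but isn't an established optimum. Add 20 µL of 1 M NaOH per mL, coat overnight at 37°C, and rinse three times with water. Confirm coating by Calcofluor White staining or a lower water contact angle.
4. Inoculate at OD600 0.1 and incubate for 24 hours at 28°C. Remove the culture, stain with 1% crystal violet for 25 minutes, and wash three times. Measure coverage in at least ten fields per condition.

These effects are known from one strain. They aren't established for other bacteria, other hosts' sap, or coated PVC or polystyrene, so check in your own system. Coating isn't always enough. On limited evidence, coated microchannels give only microcolonies in still sap, most biofilm at slow flow, and less at faster flow.

If bare wells give ample biofilm in sap, skip coating. Otherwise, try coated glass before calling a negative, and adopt it if coverage rises after subtracting blanks. If it doesn't, examine nutrients, time and flow.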